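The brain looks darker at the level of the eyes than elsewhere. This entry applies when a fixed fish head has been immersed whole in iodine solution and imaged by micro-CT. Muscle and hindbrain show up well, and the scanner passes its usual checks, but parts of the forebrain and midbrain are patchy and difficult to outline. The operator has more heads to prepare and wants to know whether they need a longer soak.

Look at the lenses first. If they are brilliant, with streaks around them or a dark band between them, the likely cause is beam hardening from the iodine they have absorbed. Neither longer soaking nor recalibration cures this. The effect is known only from limited observations and has not been quantified, so confirm the pattern in your own slices.

Prepare the remaining heads as follows.

1. Take any baseline scan, then remove both lenses before staining. Keeping the specimen wet, incise a little of the border between cornea and sclera, snip the suspensory ligament and accommodatory muscle, and raise the lens without straining the eye. Retain the eye cup to avoid disturbing the optic nerve and brain.
2. Keep the braincase intact. The skin, nostrils, mouth and severed neck admit the stain.
3. Stir at room temperature in 1% iodine and 2% potassium iodide (w/v) in water. For a 9 cm bony fish, try four days in 50 mL, refreshed daily. For a 30 cm shark, try ten days in 300 mL, refreshed every second day. Bigger, armoured or differently fixed heads need their own timings.
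4. Image a test head, air and water at each change, holding settings constant. Rescale grey values with HU = 1000 × (g − g_water)/(g_water − g_air), align to baseline and recheck the orbits.
5. Plot profiles across the olfactory bulbs, telencephalon, cerebellum and medulla, clear of the ventricles. A sagging centre suggests incomplete penetration, although myelination also contributes.
6. Finish when the slowest region has abrupt edges, contrasts strongly with the cavity and has passed its maximum interquartile range. Anterior parts may overstain first.
7. Record each region's shrinkage as 100 × (initial width − final width)/initial width, expecting very roughly 15% without buffer.

If the eyes must stay whole or dissection is forbidden, retain the lenses and treat nearby grey values with caution.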